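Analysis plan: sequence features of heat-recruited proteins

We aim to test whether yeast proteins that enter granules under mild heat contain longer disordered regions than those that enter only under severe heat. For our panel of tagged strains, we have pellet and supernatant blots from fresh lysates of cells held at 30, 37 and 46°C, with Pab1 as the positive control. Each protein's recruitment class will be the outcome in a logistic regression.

Classes will be verified before modelling. Fragile mild-heat associations can dissolve during fractionation although Pab1 pellets, so the regression could end up predicting stability.

We will retest every apparently severe-only protein, treating half of each culture after stress with 1% formaldehyde (1 hour on ice), then 0.1 M glycine, before lysis. A protein will become mild-recruited if its fixed 37°C pellet-to-supernatant ratio reproducibly exceeds its fixed 30°C ratio while Pyk1 stays soluble. Because this recovery is sparsely validated, proteins showing foci without enrichment will remain unclassified.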